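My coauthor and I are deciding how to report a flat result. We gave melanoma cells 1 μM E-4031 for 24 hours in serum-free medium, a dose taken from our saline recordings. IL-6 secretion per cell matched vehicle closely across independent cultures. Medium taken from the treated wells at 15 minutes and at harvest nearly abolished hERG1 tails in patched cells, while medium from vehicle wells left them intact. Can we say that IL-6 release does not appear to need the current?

Report the secretion result together with the recordings made using medium from your wells, because they are what make your conclusion sound.

A flat response is doubtful when the only evidence of block comes from saline. Drugs can lose much of their activity soon after entering culture medium, including serum-free formulations, leaving the current largely intact. Your treated medium nearly eliminated the tails both early and at harvest, and the vehicle samples show that the medium alone was not responsible. The dose therefore worked under your assay conditions. There is no need to increase it, and doing so would invite effects on other channels.

Go ahead with the ordinary analysis. Calculate the ratio of treated to vehicle secretion per cell, using independent cultures as replicates, and give its confidence interval so readers can see how large an effect remains plausible. You can then state that strong hERG1 block did not detectably alter IL-6 release over 24 hours, which argues against a requirement for the current in this line under these conditions.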